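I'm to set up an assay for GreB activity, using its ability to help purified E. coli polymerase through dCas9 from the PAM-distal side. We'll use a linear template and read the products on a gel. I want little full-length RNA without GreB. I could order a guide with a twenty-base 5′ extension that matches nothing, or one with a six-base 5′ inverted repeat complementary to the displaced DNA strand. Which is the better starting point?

Both add material at the point where a paired strand first gives way. The long one sounds more obstructive, but I should be asking what each is attached to. An anchored end resists lifting, whereas a trailing one probably invites it.

Polymerase will be working the guide off from its 5′ end. A plain guide already passes roughly 40%, and GreB takes that to about 70%. The twenty loose bases should push the baseline up, by an amount I'd have to measure. With so little headroom, I could mistake a good GreB preparation for a feeble one.

I'll take the inverted repeat. Unpaired 5′ extensions weaken this roadblock, while a repeat that pairs with the displaced strand bridges the bubble and should bring background down to about 10%. I can't assume how strongly GreB will act against that tighter barrier. So the pilot will include bridged, unmodified and six-base noncomplementary-tail guides, each with and without GreB, at one fixed chase time. I'll adopt the bridged guide if it gives a clear response.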